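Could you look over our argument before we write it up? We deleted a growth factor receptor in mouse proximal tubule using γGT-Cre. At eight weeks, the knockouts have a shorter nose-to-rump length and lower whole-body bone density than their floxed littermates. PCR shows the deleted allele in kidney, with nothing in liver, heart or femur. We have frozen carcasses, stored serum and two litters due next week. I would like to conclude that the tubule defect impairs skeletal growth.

Test the spine before drawing that conclusion. γGT-Cre can recombine there while long bone stays negative. Vertebrae come from somites and limb bones from lateral plate mesoderm, so your femur cannot speak for the spine, which contributes to both of your readouts.

1. Radiograph the carcasses, including those that look normal, for wedged or fused vertebrae. These can shorten a mouse and shift projected density either way. Score tails from birth in the coming litters, and tabulate defects by genotype.
2. Repeat the excision PCR in several mice, including any deformed ones. Run lumbosacral vertebrae, spinal cord and tail vertebrae separately, alongside kidney cortex and femur. Add ear to screen for germline deletion.
3. Report femur length and density separately from spinal and whole-body values.

If the spine is positive, treat your two original readouts as potentially confounded. Changes in excision-negative femurs, backed by serum minerals and hormones, would be better evidence of a systemic effect, which an independent tubule driver could then test. Evidence for spinal recombination is limited, and deletion may be harmless in cells that never use your receptor, so your own cross has to settle it.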